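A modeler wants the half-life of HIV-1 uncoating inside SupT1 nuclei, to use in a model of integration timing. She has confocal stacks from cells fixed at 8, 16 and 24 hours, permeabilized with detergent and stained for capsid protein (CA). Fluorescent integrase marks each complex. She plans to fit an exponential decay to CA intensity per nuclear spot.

Write a spot's signal as I ≈ k × n × c × a, where k is staining gain, n is capsid number, c is CA per capsid and a is the accessible fraction.

Dividing by the mean for glass-bound virions in an identically stained DMSO sample cancels k. It leaves a, which falls when CPSF6 coats nuclear capsids. Her fit would therefore confuse masking with CA loss.

Raising a takes either PF74 or methanol in HeLa-derived cells, but both in SupT1 and primary CD4+ T cells. Other cells, macrophages included, require separate validation. She therefore needs new samples given 15 µM PF74 for 2 hours at 37°C before each endpoint, then 4% formaldehyde for 15 minutes, a wash, and ice-cold methanol for 10 minutes before staining.

PF74 can itself open capsids, expose DNA and drive complexes from speckles. Hence she should minimize the effective pulse and compare integrase spot counts with DMSO, as reports of disappearance conflict.

Finally, n remains unknown, so even unmasked intensity cannot give an uncoating half-life. Integrity needs higher-resolution imaging, performed without PF74, as must measurements of location and DNA exposure.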